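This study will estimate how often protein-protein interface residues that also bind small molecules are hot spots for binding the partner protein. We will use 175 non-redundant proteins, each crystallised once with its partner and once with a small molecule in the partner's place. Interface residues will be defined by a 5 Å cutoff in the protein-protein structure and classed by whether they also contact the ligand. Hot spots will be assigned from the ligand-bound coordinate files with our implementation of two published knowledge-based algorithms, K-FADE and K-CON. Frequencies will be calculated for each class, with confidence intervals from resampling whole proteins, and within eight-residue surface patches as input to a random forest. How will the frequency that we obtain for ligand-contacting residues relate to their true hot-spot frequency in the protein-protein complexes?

I'll follow one interface residue through the analysis. In the protein-protein crystal it is packed against the partner, and that is where it earns its interface label. Being a hot spot means that mutating it would cost substantial binding energy in that complex. But when it is scored, it has moved to the ligand-bound file. The partner has gone, its side chain may have shifted, and it faces either a small molecule or solvent.

That matters because K-FADE and K-CON judge a residue from its surroundings across an interface, using shape complementarity and packing in one case and atomic contacts and interactions in the other. If the code treats the ligand as the partner, my residue is scored on how well it grips the ligand. If the code ignores the ligand, there is no relevant interface and it should return almost nothing. Meanwhile, a neighbour that is crucial to the partner but doesn't touch the ligand looks exposed and unimportant. This affects every protein, and resampling will only put an interval around the wrong quantity.

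I also wonder whether the in-house implementation is less accurate than the original. It could be, but nothing here suggests so, and a comparison on a few complexes would settle it. Even a perfect copy would have the missing-partner problem.

So the frequency obtained will not estimate the true protein-protein hot-spot frequency. With the ligand as partner, it will describe predicted ligand-binding importance. It may well be lower, because a small molecule offers fewer contacts, but snug pockets could push it up, so I can't supply a correction. The enrichment over non-contacting residues will be inflated almost by construction, and the random forest will inherit that leak of the class label. I would run both algorithms on the protein-protein coordinates, use the ligand structures only to label contacts, and report the results as predicted hot spots, checked against alanine-scanning data where available.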